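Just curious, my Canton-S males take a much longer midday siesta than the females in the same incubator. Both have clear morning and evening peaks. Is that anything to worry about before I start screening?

No, that's the normal sex difference. Males take a long midday siesta, while females, particularly mated ones, stay more active through the day. Clear morning and evening peaks in both suggest that your flies are entraining well.

For the screen, compare each line with controls of the same sex and age in the same run. Most people use males about three to five days old, because larvae from mated females churn up the food and can trigger the beam. If you need females, keep their mating status consistent.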